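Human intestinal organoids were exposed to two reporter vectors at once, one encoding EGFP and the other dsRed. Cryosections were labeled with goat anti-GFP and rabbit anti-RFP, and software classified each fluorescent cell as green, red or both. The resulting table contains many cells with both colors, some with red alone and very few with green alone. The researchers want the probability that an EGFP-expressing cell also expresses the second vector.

Measure how often cells score red in organoids given only EGFP, using the same fixation, full antibody mixture and imaging. Call this fraction c. It cannot be assumed to be zero, because some rabbit anti-RFP antibodies attach to EGFP too.

To see why c is essential, divide the experimental green cells into two groups. A fraction p contain dsRed and, with complete detection, all score red. The other 1 − p lack dsRed but score red at rate c, provided their EGFP levels resemble the control's. Adding the groups gives the measured overlap:

f = p + (1 − p)c

Rearranging gives the desired probability:

p = (f − c)/(1 − c)

The table supplies only f. A hypothetical f of 0.85 fits p = 0.85 when c = 0, but equally fits p = 0.4 when c = 0.75. Red-only cells enter neither equation, so they cannot decide between these readings. At c = 1, f equals one for every p. Near that limit, small counting errors overwhelm the correction and restaining is necessary.

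The practical goal is therefore to bring c close to zero. Examine control cells over the entire EGFP intensity range, since faint ones may conceal binding. If red appears, withhold anti-RFP. A signal that depends on this primary calls for a different antibody and repeated controls, whereas one that survives suggests secondary binding, bleed-through or autofluorescence.

Native dsRed in sections without anti-RFP offers another route, though missed dim cells will lower the estimate. For a comparison within cells, move the antibody signal to far-red so that it is separable from dsRed emission.

Finally, process dsRed-only organoids identically, select a threshold that keeps them positive while excluding EGFP-only cells, and reclassify the experiment.

This derivation rests on general reasoning. Direct evidence of the cross-reaction is sparse, and many antibodies will prove specific when checked.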